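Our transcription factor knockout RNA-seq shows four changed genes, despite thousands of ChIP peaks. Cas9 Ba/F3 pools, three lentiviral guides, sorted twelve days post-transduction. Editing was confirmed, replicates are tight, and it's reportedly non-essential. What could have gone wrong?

My best bet is that day 12 was too late, and the true knockouts had been outgrown or had adapted. A strong response at days 3 to 5 can fade by about day 7, even in sorted, edited pools. "Non-essential" can still mean slower growth, and Ba/F3 divide fast enough for in-frame and unedited cells to take over. Fading doesn't happen in every system, so test days 3, 4, 5 and 7 with time-matched controls before concluding that the factor regulates little. I'd consider these causes in order:

1. The sequenced cells retained functional protein. Blot the harvested material, ideally with a C-terminal antibody, and compare early and day 12 amplicons. Falling frameshift frequency means selection, so sort and harvest around day 4. Stable frameshifts with persistent protein suggest exon skipping or reinitiation, so target the DNA-binding domain.

2. The cells compensated. If protein is absent, an early harvest may recover the response. If it doesn't, check for expressed paralogues and try an early double knockout.

3. The factor is inactive under your conditions. Saturating IL-3 can mask effects, so try reduced IL-3, or starve for four to six hours and apply the relevant stimulus.

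Before making more libraries, inspect your RNA-seq reads at the cut sites, remembering that nonsense-mediated decay underrepresents frameshifts. Analyse each guide separately, and test whether genes with strong promoter peaks shift as a group. Most ChIP peaks have no measurable effect on expression, so the real list may be only dozens to hundreds of genes.

Next time, confirm protein loss before sequencing. If knockouts disappear too quickly, use a dTAG degron and collect RNA two to six hours after degradation.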